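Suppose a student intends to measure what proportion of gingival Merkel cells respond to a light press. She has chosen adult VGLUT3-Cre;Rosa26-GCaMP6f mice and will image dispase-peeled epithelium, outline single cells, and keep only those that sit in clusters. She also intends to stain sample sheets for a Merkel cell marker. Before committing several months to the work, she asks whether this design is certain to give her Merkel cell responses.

Her design is sound, although it guarantees no individual cell's identity. The reason follows from how the sample is assembled.

Let c be the share of sampled cells that are clustered. With VGLUT3-Cre, nearly all clustered gingival cells contain the Merkel marker keratin 8, compared with about a quarter of scattered cells. The Merkel share of the sample is therefore approximately

P = c + 0.25(1 − c).

If half her cells were scattered, P would be only about 0.6. Selecting responders would not solve this, since scattered cells respond at similar thresholds. Keeping only clusters sets c to 1 and brings P close to 1. Her choice of driver matters just as much: Atoh1-CreERT2 with this reporter marks mostly non-Merkel cells, which can also respond to pressing.

What remains is to verify P in her own cross. She should stain gingival whole mounts for GFP and keratin 8, score clustered and scattered cells separately, and divide double-positive cells by all GFP-positive cells. Once the clustered group reaches about 90%, she should proceed and report its responses as Merkel cell responses.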